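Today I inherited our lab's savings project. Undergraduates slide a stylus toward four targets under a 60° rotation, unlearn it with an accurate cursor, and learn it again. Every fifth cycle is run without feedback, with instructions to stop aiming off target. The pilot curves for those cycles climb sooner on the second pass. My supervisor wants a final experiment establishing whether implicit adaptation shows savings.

That earlier climb could just be remembered aiming that students fail to switch off, since the extra aiming peaks exactly then. Implicit adaptation might even have shrunk. I'll replace the probes with a cursor clamped 15° off target in both exposures, tell everyone to ignore it and reach straight, and confirm each exposure with ten no-feedback aftereffect cycles. Washout must be complete, but its feedback also dampens subsequent learning. Before attributing a smaller second curve to prior exposure, I'll compare it with a first-exposure group given matched accurate-cursor practice.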